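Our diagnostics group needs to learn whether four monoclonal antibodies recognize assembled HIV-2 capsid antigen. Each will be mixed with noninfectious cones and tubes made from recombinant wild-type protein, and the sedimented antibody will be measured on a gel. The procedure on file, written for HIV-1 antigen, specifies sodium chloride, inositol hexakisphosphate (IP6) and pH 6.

Antigen preparation will depart from the filed procedure in two ways. Most importantly, 1 M potassium glutamate will replace NaCl. Glutamate assembles HIV-2 protein in minutes, while even 3 M NaCl with IP6 is expected to fail, making every antibody look negative. Second, pH 7.0 will supply cones and tubes, where acid would supply largely spheres. Reactions containing 200 µM protein, 50 mM HEPES and 1 mM IP6 will stand for one hour at 37 °C. Because not every lab sees this behavior, we will first examine antigen from each salt by electron microscopy.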